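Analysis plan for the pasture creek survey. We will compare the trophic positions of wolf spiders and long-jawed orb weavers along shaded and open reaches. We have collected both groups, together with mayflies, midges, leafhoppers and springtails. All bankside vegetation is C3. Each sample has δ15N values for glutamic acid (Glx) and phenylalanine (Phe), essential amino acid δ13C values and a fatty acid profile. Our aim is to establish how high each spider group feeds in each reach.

The main decision is to count the spider's own feeding step separately. Spiders appear to increase D, defined as δ15N_Glx − δ15N_Phe, by about 1.9‰, whereas ordinary consumers add about 7.6‰. The standard equation would understate their trophic position (TP) by about 0.75. Using 1.9 as the divisor would instead inflate every lower step.

1. We will estimate each sample's algal protein fraction, f, from essential amino acid δ13C. Fatty acids will help confirm whether aquatic insects depend on algae, and any litter-derived share will count as terrestrial. An error of 0.1 in f moves TP by about 0.15.

2. We will calculate individual baselines as β_mix = 3.4f − 8.4(1 − f).

3. For spiders, we will use TP = 2 + (D − β_mix − 1.89)/7.64.

4. For prey, we will use TP = 1 + (D − β_mix)/7.64, with their own f. We will not tune the baseline to put prey at 2, since that would erase real omnivory and microbial steps.

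5. Within the algal, living plant and litter channels, we will subtract the lowest prey's D from the spiders' D. Intermediate consumers make this a noisy upper bound on spider enrichment. Values well below 7.6‰ will argue against the standard constant.

6. We will propagate errors in f and the measurements by simulation, including standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

7. We will check that spiders fall about one level above their diet-weighted prey.

Our report will state that the spider constant has limited support, particularly for web builders. Changing it shifts all spiders equally and leaves comparisons among them intact. The equation allows one spider step, so it will undercount chains in which spiders eat each other.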